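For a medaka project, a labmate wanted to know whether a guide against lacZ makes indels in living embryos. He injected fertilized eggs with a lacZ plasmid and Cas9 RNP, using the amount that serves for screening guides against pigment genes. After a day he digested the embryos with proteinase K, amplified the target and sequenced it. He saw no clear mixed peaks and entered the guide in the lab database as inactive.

That entry is premature. In zebrafish, injected plasmid seems to remain mostly cytoplasmic and unedited, masking indels when embryos are digested whole. Medaka may behave similarly, although this is untested.

He should retry with about twice the RNP and recover nuclei first. That means homogenizing cold, pelleting for 8 minutes at 10,000 × g, and running the resuspended pellet through two 1 M sucrose cushions, each for 8 minutes at 5,000 × g, before extracting DNA. A cloned medaka target with a working guide will show whether the procedure transfers.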